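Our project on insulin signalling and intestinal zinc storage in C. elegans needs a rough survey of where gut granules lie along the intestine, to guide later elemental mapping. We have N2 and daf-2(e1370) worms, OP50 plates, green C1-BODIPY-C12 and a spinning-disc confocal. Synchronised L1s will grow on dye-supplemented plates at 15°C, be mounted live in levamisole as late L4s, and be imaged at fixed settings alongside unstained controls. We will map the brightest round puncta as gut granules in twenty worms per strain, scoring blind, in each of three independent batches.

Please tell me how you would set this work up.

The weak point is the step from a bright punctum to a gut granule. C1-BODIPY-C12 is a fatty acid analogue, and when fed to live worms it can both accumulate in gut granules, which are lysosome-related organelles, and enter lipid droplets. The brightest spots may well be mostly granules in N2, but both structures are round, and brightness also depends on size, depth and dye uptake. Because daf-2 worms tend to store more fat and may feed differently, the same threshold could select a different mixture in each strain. Are these particular animals likely to be far enough from wild type for that to spoil a rough survey? The e1370 allele is temperature sensitive, and 15°C is its permissive temperature. These worms will be feeding, developing late L4s, with the dauer programme and its heavy fat storage largely switched off. That gives me little reason to abandon the usual reading of the brightest puncta as gut granules, and a few misassigned spots would hardly shift a coarse map.

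I would go ahead as planned. Grow both strains on the dye plates at 15°C, pick late L4s by vulval morphology to allow for slower daf-2 development, and image promptly in levamisole at fixed settings alongside the unstained controls. In a few worms of each strain, add a 405 nm image as routine confirmation that the bright puncta share the granules' blue autofluorescence. Then score twenty worms per strain blind in each of the three batches, recording the brightest round puncta by fractional position along the intestine.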